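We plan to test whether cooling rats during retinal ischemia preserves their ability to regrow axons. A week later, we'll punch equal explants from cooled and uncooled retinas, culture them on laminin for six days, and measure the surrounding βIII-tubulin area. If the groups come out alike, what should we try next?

Uneven explant size is the usual suspect, but your punch takes care of that. I would look at your reliance on one label to define what you measure. Injured tissue can contain other cells that carry a supposedly exclusive label. An antibody meant to remove neutrophils, for instance, also reduces eosinophils in allergic mouse lungs, probably because they share its target.

Your area could likewise combine two populations. If cooling preserved axons while reducing the other one, a real benefit could vanish in the total.

After ischemia, more Müller cells and astrocytes migrate out of explants, and some express βIII-tubulin, adding area without adding axons. So before changing the cooling, co-stain for the glial marker GFAP. Working blind, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. Average five to eight explants per retina, and compare the groups on those counts.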